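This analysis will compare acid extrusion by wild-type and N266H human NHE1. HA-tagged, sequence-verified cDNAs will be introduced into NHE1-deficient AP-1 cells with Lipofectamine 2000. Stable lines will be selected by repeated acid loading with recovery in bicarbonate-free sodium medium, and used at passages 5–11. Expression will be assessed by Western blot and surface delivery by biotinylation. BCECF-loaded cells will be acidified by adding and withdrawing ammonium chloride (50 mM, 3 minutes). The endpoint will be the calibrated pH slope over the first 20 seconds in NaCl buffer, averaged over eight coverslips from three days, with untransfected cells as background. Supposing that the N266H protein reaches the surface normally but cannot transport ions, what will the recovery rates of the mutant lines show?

I start with what the slope measures. BCECF reports cytosolic pH, so any acid extrusion will register, whichever protein carries it out. In bicarbonate-free NaCl buffer, untransfected AP-1 cells should barely recover, and cells carrying only an inactive NHE1 should look the same. That would give a nearly flat trace, provided such cells ever reached the coverslip.

But I have to consider how the lines are made. Repeated acid loading followed by recovery in sodium medium kills cells that cannot extrude protons. Wild-type NHE1 rescues them because it transports. If N266H cannot transport, it gives no protection, however well it reaches the surface, and those transfectants should die along with the untransfected cells. The selection demands the very activity that I want to test.

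What would any survivors be, then? They would most likely be rare cells that have regained endogenous exchange, acquired another extrusion route, or picked up a reverted or contaminating wild-type construct. Repeated selection would enrich them strongly. They could still carry HA-tagged mutant protein, so the Western blot and biotinylation could look reassuring while something else drives recovery. Sequencing the starting plasmid would not reveal this, and subtracting unselected background cells would not correct it. A selection mild enough to spare inactive cells could give flat traces, but it would not enrich for transfectants either.

I therefore expect either no stable mutant lines at all, or escape lines that recover clearly above background, possibly near wild-type rates, and falsely suggest that N266H works. I would instead select both constructs independently of transport, using an antibiotic marker such as G418 resistance or fluorescence sorting, and match their surface expression. In those lines, an inactive N266H should recover at the empty-vector rate, while wild type shows rapid, sodium-dependent recovery that cariporide blocks.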